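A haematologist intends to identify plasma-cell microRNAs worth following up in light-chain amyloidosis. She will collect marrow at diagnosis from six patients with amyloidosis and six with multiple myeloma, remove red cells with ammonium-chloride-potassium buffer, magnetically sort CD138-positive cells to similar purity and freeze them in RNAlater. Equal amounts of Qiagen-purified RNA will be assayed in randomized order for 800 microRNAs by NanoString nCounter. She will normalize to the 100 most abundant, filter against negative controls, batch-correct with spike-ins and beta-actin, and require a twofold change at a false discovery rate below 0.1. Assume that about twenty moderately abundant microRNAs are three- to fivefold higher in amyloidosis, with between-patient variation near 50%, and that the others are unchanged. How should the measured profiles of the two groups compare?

The nCounter counts individual barcoded molecules without amplification, so for microRNAs comfortably above background, a fourfold difference in abundance gives roughly a fourfold difference in counts. Both groups undergo the same lysis, sorting and storage, and run order is randomized, so handling should not favour either diagnosis.

Normalizing to the 100 most abundant microRNAs assumes that this set is broadly unchanged, and some of the twenty could belong to it. If five did, each raised fourfold, its geometric mean would rise by only about 7%. Even with all twenty included, it would rise by roughly 30%. The real increases would then still read as about 2.3- to 3.8-fold, and unchanged microRNAs would fall to about 0.76 of their myeloma level, well short of the twofold cutoff.

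Six patients per group is also adequate for effects this large. Variation of 50% corresponds to a standard deviation of roughly 0.7 log2 units, giving a standard error near 0.4 for the group difference. The true differences are 1.6 to 2.3 log2 units, or about four to six standard errors.

The two profiles should therefore match across most microRNAs, with a distinct set reading roughly three- to fivefold higher in amyloidosis. Most of the twenty should pass both criteria, although a few near threefold may be missed and one or two false positives may appear. That would give her a sound list for follow-up.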